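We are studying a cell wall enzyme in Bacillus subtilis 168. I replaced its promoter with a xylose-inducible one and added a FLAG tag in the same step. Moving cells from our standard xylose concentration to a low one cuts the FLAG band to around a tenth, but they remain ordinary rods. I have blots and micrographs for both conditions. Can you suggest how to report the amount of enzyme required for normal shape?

A quick report would say that a tenth of the normal amount maintains shape, and it could be wrong severalfold. Your reference is an engineered promoter at a chosen inducer concentration, which need not match the natural one. Supposing it gives eight times the native level, your depleted cells retain 80% of normal. It could also run low. Only measuring strain 168 will tell you.

1. Obtain an assay that works without FLAG, because 168 has none. An antiserum against the enzyme or targeted mass spectrometry is best. If you must use RT-qPCR, amplify unchanged coding sequence, correct for primer efficiency and say that transcript is standing in for protein.

2. Grow 168 and independent transformants at both xylose concentrations, with three or more biological replicates. Sample at equivalent growth phase.

3. Correct for loading, then divide the engineered strain's value by that of 168, both in standard xylose, to get B. Divide the engineered strain's low-xylose value by its standard-xylose value to get r. The fraction of wild type left is W = B × r, making depletion 100 × (1 − W) percent. Publish B, r and W with their errors.

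4. Make sure that changing xylose does not alter enzyme level, growth or shape in 168, and that FLAG and the native assay yield comparable r values.

5. Score shape and growth in all four conditions for at least three generations, and longer if the enzyme is still being diluted out.

6. Let the ratios decide the wording. A B close to one supports your present comparison. A high B, with defects that ease in low xylose, points to overproduction. A W close to one means that you need tighter repression or conditional deletion. Normal rods at low W would not show that cells can do without the enzyme.

For now, you can state only that low xylose lowers the tagged enzyme about tenfold within the engineered strain.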